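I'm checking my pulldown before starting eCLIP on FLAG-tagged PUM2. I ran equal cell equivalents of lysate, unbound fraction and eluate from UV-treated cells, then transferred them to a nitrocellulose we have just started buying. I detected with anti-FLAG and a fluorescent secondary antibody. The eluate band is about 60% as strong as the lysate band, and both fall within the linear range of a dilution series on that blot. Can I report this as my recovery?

Yes, the ordinary calculation applies. A new nitrocellulose deserves extra checks when you measure labelled RNA on it, since products differ in how much non-crosslinked RNA they hold, and that RNA can be mistaken for crosslinked complexes. Your signal comes from an antibody against the protein's tag, so retained RNA adds nothing to it. Subtract local background from both bands and divide eluate by lysate. With equal cell equivalents and a linear response, you can report about 60% protein recovery. Check that the unbound fraction is correspondingly depleted, and carry on.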